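Dear student,

Anyone sorting single white blood cells for sequencing would assume that each well holds one cell. Yet many wells contain haemoglobin transcripts, probably because red cells ride along unseen. What gets registered as one item depends on the registering, and its contents may belong to several. That brings me to your project.

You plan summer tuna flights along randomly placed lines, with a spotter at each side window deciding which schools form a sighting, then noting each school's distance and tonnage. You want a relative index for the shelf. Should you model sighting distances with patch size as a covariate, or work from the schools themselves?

Your unit, too, is made in the recording, and the more each record swallows, the fewer and richer the records become. A sighting is your well, and neighbouring schools are its passengers. Spotters may split patches that straddle the line and lump those farther off. A model would mistake that for missing small, distant patches, and overestimate biomass.

Sequencers can carry the contamination as a covariate. A size covariate won't do that job for you, as the model still compensates for fish already logged.

So work from the schools. First plot their total number and total biomass in equal-width distance bands. If these fall away, fit detection to individual schools. If they stay flat, treat that range as a strip transect, and divide its biomass by its area.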